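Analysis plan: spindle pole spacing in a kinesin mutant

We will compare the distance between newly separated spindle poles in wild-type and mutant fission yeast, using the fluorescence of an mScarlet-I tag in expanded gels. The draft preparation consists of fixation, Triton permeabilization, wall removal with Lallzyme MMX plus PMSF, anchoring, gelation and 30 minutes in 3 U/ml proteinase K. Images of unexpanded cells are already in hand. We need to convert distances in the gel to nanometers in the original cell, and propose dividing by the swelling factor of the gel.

Remove PMSF and the early Triton step before collecting any distances. Dividing by gel swelling assumes that cells swell equally. With so little proteinase K, they appear to need Lallzyme's contaminating protease too. Blocking it can leave cells at about half the expected size, which would halve the calculated spacing.

We will digest walls for two hours at 30°C without inhibitor or detergent, since prior permeabilization increases fluorescence loss. Gels will contain 0.05% fresh glutathione to scavenge radicals. We will measure proteinase K activity by tyrosine release from casein, set the nominal dose to 3 U/ml divided by the active fraction, and digest for 30 minutes at 37°C.

For each strain and gel, cell width and nuclear diameter must both reach about five times their unexpanded values. Only then will we divide pole spacing by the measured cellular factor. Preparations containing distorted or unexpanded cells will be repeated after retitrating digestion.

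The evidence against PMSF is qualitative and its mechanism is inferred, so we will first check a split sample with and without it.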